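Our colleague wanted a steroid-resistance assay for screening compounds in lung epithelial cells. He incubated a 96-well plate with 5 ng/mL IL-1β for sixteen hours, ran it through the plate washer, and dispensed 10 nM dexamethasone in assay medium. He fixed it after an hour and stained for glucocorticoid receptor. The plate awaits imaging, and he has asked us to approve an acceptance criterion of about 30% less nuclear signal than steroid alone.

That criterion belongs to continuous exposure, and his washer removed the cytokine. Inhibition appears to need both pretreatment and ongoing signaling, so this plate could read near 100% of control with every reagent working. Overnight receptor loss is probably too modest to preserve the effect. He should repeat with 5 ng/mL IL-1β in the steroid medium too, alongside pretreatment-only, co-treatment-only and steroid-only wells washed identically. Only the continuous arm should approach 70%. That estimate rests on one cell line, so he should verify it before setting a threshold.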